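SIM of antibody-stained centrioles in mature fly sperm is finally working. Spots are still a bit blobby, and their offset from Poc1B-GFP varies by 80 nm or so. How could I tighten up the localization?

I'd check channel registration, spherical aberration and a no-primary control first, then how you measure the offset. Antibody size adds only about 10 to 20 nm, so it won't explain 80 nm. Some blobbiness is normal at SIM's 100 to 130 nm resolution, but bright spots should have centers reproducible to about 20 to 30 nm.

The quickest diagnostic is to stain Poc1B-GFP with an anti-GFP nanobody in your target's color. The signals should coincide, so their scatter estimates your measurement error. If that is small, look to orientation or staining.

- Test the secondary alone on mature sperm, since earlier stages can look clean. Many goat and donkey IgG secondaries bind at or beside this centriole, partly overlapping Poc1B-GFP, which could pull the fit or account for the whole spot. If yours does, switch to a VHH nanobody or chicken IgY secondary and repeat the control. Check an IgG primary against matched nonimmune IgG too.
- Register the channels each session using 100 nm multicolor beads in the same mountant, and image near the field center.
- Keep sperm directly on a #1.5H coverslip, and adjust the oil or correction collar until beads look symmetric above and below focus. Take z-steps of about 125 nm and avoid saturation.
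- Measure only sperm lying flat, and separate offsets along and across the nucleus-to-tail axis. A protein 40 nm off-axis can shift by 80 nm simply because sperm land at different rotations.
- Check your reference. Poc1B can mark both the giant centriole and the neighboring proximal centriole-like structure, so a combined centroid shifts with their relative brightness. Fit them separately where possible, or use the half-maximum position of the proximal edge.
- If spot shape and brightness vary, suspect patchy antibody access. Try shorter fixation, 0.3% Triton and overnight primary at 4°C.

Fit positions in 30 to 50 sperm from at least three preparations, and report the mean offset with the variation between preparations. Even with a 40 nm standard deviation, 40 independent measurements give a standard error near 6 nm, although averaging won't remove registration bias.

If you need the actual shape, move to STED or ultrastructure expansion microscopy. Fourfold expansion plus SIM can reach roughly 30 nm, but plan to detect the GFP with an antibody.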